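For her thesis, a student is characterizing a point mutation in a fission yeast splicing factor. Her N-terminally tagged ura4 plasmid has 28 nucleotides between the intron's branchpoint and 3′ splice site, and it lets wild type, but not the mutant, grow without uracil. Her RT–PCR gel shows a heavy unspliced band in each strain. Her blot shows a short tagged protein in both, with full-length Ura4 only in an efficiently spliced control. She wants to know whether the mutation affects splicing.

Question 1. Do the matching lanes overturn the growth result?

No. The control shows that detection works, and the short protein indicates that the reporter is expressed. Wild type can make enough Ura4 to grow without making enough to see, so a further drop in the mutant would be invisible.

Question 2. What should she change?

She should adjust reporter strength, trying spacings such as 12, 16, 20 and 28 nucleotides in both strains and in every assay. Her gels and blots need an intermediate construct with an obvious wild-type product that diminishes in the mutant. Growth of both strains does not disqualify it. The 28-nucleotide version remains her choice for plates.

Question 3. How could she measure splicing of the original construct?

She can run quantitative RT–PCR with a primer spanning the exon junction, after confirming that it amplifies an intronless plasmid and not an intron-containing one. Using another transcript from the reporter plasmid as the reference, she compares 2^(Ct of reference − Ct of spliced product) between strains. This assumes nearly perfect amplification efficiency.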